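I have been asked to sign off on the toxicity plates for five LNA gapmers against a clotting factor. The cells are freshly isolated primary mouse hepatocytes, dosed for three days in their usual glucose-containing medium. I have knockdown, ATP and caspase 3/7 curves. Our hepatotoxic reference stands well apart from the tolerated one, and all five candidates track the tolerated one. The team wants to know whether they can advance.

Could glucose be hiding injury? That happens in hepatoma lines, which can live on glycolysis despite damaged mitochondria. With those, I would dose for two to five days in glucose-free medium containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂. But these are fresh primary hepatocytes, which already rely on oxidative phosphorylation, and the toxic reference shows that they respond. I have no reason to change the sugar. I will normalize to oligo-free wells as usual and advance all five to routine mouse tolerability testing.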